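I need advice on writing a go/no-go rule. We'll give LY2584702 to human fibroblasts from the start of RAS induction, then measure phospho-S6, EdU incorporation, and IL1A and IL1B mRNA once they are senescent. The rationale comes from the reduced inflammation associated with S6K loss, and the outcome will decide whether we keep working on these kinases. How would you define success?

You're asking a chemical experiment to pass judgment on a genetic finding. That can be unfair to the target, because a compound may hit it convincingly by one measure and still reproduce little of what its loss does. A rule such as "phospho-S6 gone, so cytokines must fall as far as with knockdown" would probably make you abandon kinases that do matter.

During RAS-induced senescence, those two readouts are uncoupled, for reasons nobody has resolved. Depleting either kinase lowers cytokines though phospho-S6 largely persists, and LY2584702 suppresses phospho-S6 though IL1A and IL1B largely persist.

Write separate rules for target and compound. Judge S6K by combined S6K1/2 knockdown, with 25 nM Torin1 as a second positive control. For the compound, start at 2 µM, refreshed every two days, and require lower phospho-S6, spared phospho-4EBP1 and continued arrest. Power its paired comparison for a slight reduction, taking 20% as a planning assumption. If the controls work and the drug does little, record a weak response to this compound and keep S6K under study.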